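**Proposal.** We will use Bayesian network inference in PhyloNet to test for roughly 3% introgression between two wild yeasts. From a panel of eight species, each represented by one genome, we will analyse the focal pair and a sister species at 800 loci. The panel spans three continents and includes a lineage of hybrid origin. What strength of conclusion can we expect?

**Review.** All your uncertainty will be calculated inside one reduced analysis. Whatever is fixed beforehand contributes nothing to the interval, however much it influences the answer. Neuroscientists meet this when matching network layers to brain regions: the winning layer replicates in new listeners, but changes under another comparison metric.

Your choice of three yeasts is like their choice of metric. Expect support that may look firmer than it is, whether for or against introgression.

In the related program bpp, with one sequence per species, decisive results for a few percent can reverse with the species included and the other gene flow modelled. That evidence concerns one event, so for PhyloNet it is a suspicion to check. Start an eight-species analysis on a fixed tree, halving the loci if necessary. Add sets of about five containing the hybrid and its parents, and fit both sizes with and without that hybridisation. A robust event should keep its support throughout. Report conflicting verdicts as unresolved.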